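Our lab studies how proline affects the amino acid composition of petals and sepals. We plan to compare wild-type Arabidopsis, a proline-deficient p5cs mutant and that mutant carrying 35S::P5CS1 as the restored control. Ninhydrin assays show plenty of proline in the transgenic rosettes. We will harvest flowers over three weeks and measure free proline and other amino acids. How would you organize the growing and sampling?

Your main risk is that the restored control will no longer be restored at harvest. Expression of 35S-driven P5CS can fade around flowering, apparently through silencing, and take proline down to the mutant level. You would then be comparing two deficient genotypes, and rejecting every line that fades might remove your control altogether. Mild salt can bring floral proline back to roughly that of unstressed wild type.

1. Divide each of the three genotypes into a plain-water group and a salt group, regardless of the rosette results.
2. Dissolve 5.84 g NaCl per liter to make 100 mM. Apply it twice each week, beginning as flowering starts and continuing through the final harvest.
3. Collect flowers that formed after treatment began, taking at least three inflorescence samples per group at each harvest.
4. Measure free proline before profiling anything else. Proceed if salt-treated transgenics lie well above salt-treated mutants and near plain-water wild type. If they do not, an uncorrected profile says nothing about proline's role.
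5. Assay petals and sepals separately too, because recovery in a whole inflorescence does not guarantee recovery in each organ.
6. Inspect treated wild-type flowers and pollen, and weaken the solution if they are damaged. Stain promoter-GUS plants under both regimes to see whether salt moves the sites of expression.
7. Judge the transgene's effect against the salt-treated untransformed mutant. Salt alters metabolism and induces any functional native P5CS1, so an unsalted comparator would confuse the two effects.

This approach rests on a single group's work on pollen rescue. Its mechanism is unknown and the schedule may not be optimal, so confirm recovery in your organs with a small batch first. If the plain-water flowers retain high expression and proline, use them and spare yourself the salt.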